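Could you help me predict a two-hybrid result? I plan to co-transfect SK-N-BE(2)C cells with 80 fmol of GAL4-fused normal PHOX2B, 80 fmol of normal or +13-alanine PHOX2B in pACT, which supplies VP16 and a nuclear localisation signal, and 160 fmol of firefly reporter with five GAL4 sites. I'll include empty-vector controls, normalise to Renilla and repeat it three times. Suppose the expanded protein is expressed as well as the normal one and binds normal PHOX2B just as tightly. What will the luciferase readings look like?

Let's follow what makes light. GAL4-PHOX2B sits on the reporter and recruits the VP16 fusion. We've fixed expression and affinity as equal, so what remains is how much partner is available in the nucleus.

Expanded PHOX2B can linger in the cytoplasm and aggregate, which could mimic weak binding. But pACT adds its own nuclear localisation signal, so import no longer depends on PHOX2B's native signals. Import takes roughly minutes to tens of minutes, while expression runs for a day or two. To halve the signal, we'd need to lose at least about half the available nuclear partner. Some aggregation is possible, but with that added signal a modest loss is likelier than wholesale exclusion.

Could anything run out or saturate? Our 80 fmol is roughly 0.3 µg of each expression plasmid, an ordinary dose. The 160 fmol of reporter carries 800 fmol of GAL4 sites, but each expressed plasmid makes many protein molecules, so the input ratio doesn't imply a shortage of bait. Bait and reporter are also identical in both arms, and any saturation would shrink a difference between them.

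So we should expect both pairings to give Renilla-normalised firefly signals clearly above the empty-vector controls, with the +13-alanine reading about the same as the normal one. GAL4-PHOX2B with empty pACT may give some activation of its own, so that is our baseline for comparison. A large drop with the expanded protein is not the expected result under your assumptions.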